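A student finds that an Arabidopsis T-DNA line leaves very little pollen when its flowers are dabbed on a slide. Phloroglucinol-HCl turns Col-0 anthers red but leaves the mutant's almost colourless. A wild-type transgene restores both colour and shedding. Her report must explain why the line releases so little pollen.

**1. Most people would first write "reduced lignin likely impairs dehiscence". Is that justified?**

No. The dye chiefly reports coniferaldehyde residues. Nearly colourless anthers can keep their lignin autofluorescence and open punctually, yet shed little because their pollen has aborted.

**2. Does the transgene establish the link?**

No. It would also restore two independent effects of the gene.

**3. What should she examine?**

She should compare stage 11 to 13 sections and Alexander-stained whole anthers with Col-0. Absent or delayed opening with pollen inside indicates failed dehiscence. Normal opening with green, collapsed grains indicates abortion.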